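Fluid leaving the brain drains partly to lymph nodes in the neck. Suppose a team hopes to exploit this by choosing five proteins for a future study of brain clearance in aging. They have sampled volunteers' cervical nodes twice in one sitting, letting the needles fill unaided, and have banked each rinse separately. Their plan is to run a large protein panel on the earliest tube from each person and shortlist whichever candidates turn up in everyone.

That shortlist depends on recovery. Rinsing dilutes a needle's contents around a hundredfold, and first passes tend to be lean and variable, so good candidates could drop out. The team should profile the second pass's initial rinse, even when blood-tinged, and confirm this still tentative preference by running both passes from several people. They should favor proteins undetected, by the same cutoff, in a needleful of the donor's blood rinsed identically. Before attributing any candidate to the brain, they also need a comparison node from another region.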